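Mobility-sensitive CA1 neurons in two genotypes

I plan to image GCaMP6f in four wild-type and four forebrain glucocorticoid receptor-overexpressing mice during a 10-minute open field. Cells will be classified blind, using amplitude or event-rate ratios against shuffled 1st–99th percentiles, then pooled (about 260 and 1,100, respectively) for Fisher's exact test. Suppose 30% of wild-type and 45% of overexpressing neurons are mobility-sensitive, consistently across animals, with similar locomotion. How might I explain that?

The most reasonable explanation is that glucocorticoid receptor overexpression makes a larger share of active CA1 neurons responsive to movement state. With similar locomotion, the difference is unlikely to arise simply because one group moves more.

The unequal cell totals might look worrying, but each neuron is classified against its own shuffled data, so recording more neurons improves the precision of the fraction without itself raising it. Chance classification is about 2% per measure in both groups, far below either value. Pooling would be misleading if one cell-rich mouse drove the result, but your difference is consistent across animals. Fisher's test will still overstate the certainty, so report the fractions per mouse or use a mixed model. Four against four with no overlap gives a two-sided rank-test p of about 0.03.

Biologically, glucocorticoid receptors regulate calcium currents, excitability and glutamatergic transmission in CA1. More receptor could strengthen responses to locomotion-related input from the medial septum and entorhinal cortex, or shift local inhibition, bringing weakly modulated cells over your threshold. A novel open field is mildly stressful, so stronger coupling between arousal and movement could contribute, as could lasting circuit changes from prolonged overexpression.

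These mechanisms are hypotheses that the imaging alone does not separate. Splitting the sensitive cells into movement-preferring and rest-preferring groups, and by amplitude versus event rate, will show what kind of response accounts for the extra 15 percentage points.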